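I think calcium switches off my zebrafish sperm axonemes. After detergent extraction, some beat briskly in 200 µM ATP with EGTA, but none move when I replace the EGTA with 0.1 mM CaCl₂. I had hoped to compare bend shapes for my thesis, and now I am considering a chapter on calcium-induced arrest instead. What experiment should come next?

Lower the ATP first. Your concentration favors speed at the expense of how many axonemes restart, and calcium makes that loss much worse, so movement in EGTA does not vindicate the recipe.

Run both solutions at 50, 100, 150 and 200 µM ATP, holding ADP at 50 µM to limit frequency scatter. Tally moving cells and beat rate independently. If calcium samples revive near 50 µM, calcium alone was not arresting them. Compare all bend shapes at the level where most beat steadily in calcium. Your buffer's threshold may differ, since evidence is limited.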